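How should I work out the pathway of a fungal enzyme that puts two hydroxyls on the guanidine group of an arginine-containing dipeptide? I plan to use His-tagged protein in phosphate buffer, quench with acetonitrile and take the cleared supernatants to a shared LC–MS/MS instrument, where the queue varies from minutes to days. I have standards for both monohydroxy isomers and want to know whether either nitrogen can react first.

Best answer: You will be reconstructing a sequence of events from samples of varying age. Stopping a catalyst doesn't stop spontaneous chemistry, so fragile compounds dwindle and whatever they become accumulates. People who measure airborne drugs lose part of their catch on untreated filters, probably through degradation, before the analysis even starts.

Your fragile compound may be the doubly hydroxylated peptide. If it sheds the hydroxyl that went on first, you will see an isomer that the enzyme may never make, and conclude that either nitrogen can lead. A no-enzyme blank won't warn you, because it has no product to decay.

Free Nδ,Nω-dihydroxyarginine can revert to monohydroxyarginine without enzyme, so an apparent intermediate can come from the end product. For your peptide this is only a suspicion, but it is easy to test. Reserve a slot so that each time point is injected promptly. Add an internal standard, leave those supernatants at room temperature, and rerun them after a few hours, a day and a week. Look for an isomer growing at the dihydroxy product's expense. If one does, and it also lags behind that product in fresh early samples, draw it as a proposed breakdown product.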